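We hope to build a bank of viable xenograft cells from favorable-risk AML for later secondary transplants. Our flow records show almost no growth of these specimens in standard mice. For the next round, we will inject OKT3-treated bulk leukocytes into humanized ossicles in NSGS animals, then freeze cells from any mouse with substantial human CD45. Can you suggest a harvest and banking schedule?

Your bank depends first on changing the injection route. When bulk cells from a weak engrafter are deposited in an ossicle, OKT3 may fail to hold back their T cells. Graft-versus-host disease could force early harvests, and selecting on CD45 alone could fill your vials with lymphocytes. Intravenous delivery gives similar ossicle colonization with no irradiation.

Once the ossicles are 4–8 weeks old, treat cells with 1 µg OKT3 per million for 15–30 minutes. Inject 0.4–1.0 million per mouse intravenously, unwashed. If you prefer local delivery, purify the blasts beforehand.

Weigh and examine the animals regularly, and bleed them monthly. Score human CD45-positive cells carrying CD33, CD34 or CD14 separately from those carrying CD3, using 1% as each threshold. Collect individual ossicles near week 30, or at humane endpoints, regardless of negative blood. Bank sorted blasts after confirming patient mutations and comparing allele frequencies with the input.

The supporting evidence is slim, and results elsewhere vary. Confirm T-cell control with one favorable-risk specimen before thawing the rest, and allow for some never engrafting.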